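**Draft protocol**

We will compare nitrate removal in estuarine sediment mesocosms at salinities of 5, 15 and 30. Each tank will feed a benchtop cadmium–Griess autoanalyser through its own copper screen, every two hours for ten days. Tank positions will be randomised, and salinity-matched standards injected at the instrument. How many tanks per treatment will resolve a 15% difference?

**Comments**

Salt's direct effect on calibration is covered by the matched standards.

Those standards, however, skip a surface that every sample crosses. Contaminants gained upstream can inhibit detection, and replication cannot average that away. Extraction with certain solvents can likewise lower oxidised glutathione readings, probably by leaving an enzyme inhibitor behind.

Here the screens release copper, which as Cu(I) apparently destroys the dye's diazonium precursor. Estuarine analysers can read 20–90% low, generally worse at higher salinity. If these tanks behave similarly, salt would falsely appear to promote removal. Eliminate the copper before choosing a number.

1. Fit 0.45 µm polyethersulfone filters in plastic holders, and replace them regularly.
2. Check each salinity against simultaneous bottle samples, because clean standards miss copper's effect even when passed through the intake.
3. Estimate between-tank variation in a copper-free pilot, and use it to calculate replication for a 15% difference.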